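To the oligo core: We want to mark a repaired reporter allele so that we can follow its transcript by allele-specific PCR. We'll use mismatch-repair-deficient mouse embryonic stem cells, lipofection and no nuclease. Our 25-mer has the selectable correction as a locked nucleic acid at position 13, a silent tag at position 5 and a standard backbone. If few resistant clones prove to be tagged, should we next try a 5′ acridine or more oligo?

Both options aim at getting more molecules to work, but you need two parts of each molecule to stay together. Where a donor is severed internally, improving its supply or shielding its tip tends to give more of the same incomplete product.

Your tag lies in a stretch that these cells usually remove, probably with an endonuclease, while the central correction goes in. Acridine raises the number of colonies but barely changes the tagged share, so you would still be screening about ten clones for each useful one.

We would change the backbone next, or better still now. Ask for three consecutive phosphorothioate linkages beginning at the tag and running towards the correction: 5–6, 6–7 and 7–8. Keep the tag as ordinary DNA and leave the other linkages alone. Don't shift the block to 8–11, which works only about half as well, probably because it leaves cleavable bonds beside the tag. Run the old and new oligos together, and compare resistant colonies per cell multiplied by the fraction tagged.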